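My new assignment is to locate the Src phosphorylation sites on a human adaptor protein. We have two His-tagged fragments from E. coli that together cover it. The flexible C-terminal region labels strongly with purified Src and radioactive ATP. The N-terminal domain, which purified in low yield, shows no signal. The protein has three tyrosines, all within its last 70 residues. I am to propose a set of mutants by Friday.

Is there any reason to keep working on the blank domain? There would be if it held candidate sites, because a bacterial fragment may fold badly and hide a site that a shorter piece would reveal. But Src is a tyrosine kinase, and all three tyrosines lie in the other fragment. However the N-terminal domain folds, it has no acceptor to hide, and shortening it cannot create one. I'll accept the negative and work on the C-terminal region.

I'll order three single tyrosine-to-phenylalanine mutants and the triple mutant. I'll assay them beside the wild-type fragment, with kinase-dead, tag-only, and no-substrate controls. The last of these will show where autophosphorylated Src runs. Then I'll subtract background and compare signal per mole of substrate. The triple mutant should fall to background, and the singles should indicate which positions contribute. Mass spectrometry can settle any ambiguity.

After that, I'll check whether the same residues are phosphorylated on the intact adaptor in cells. Friday's proposal needs just those four mutants.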